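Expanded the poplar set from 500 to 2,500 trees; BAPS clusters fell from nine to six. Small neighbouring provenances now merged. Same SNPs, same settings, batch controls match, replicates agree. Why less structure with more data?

My best bet is that the search is getting stuck on the larger dataset. More trees from the same populations should normally support more clusters, but the upper bound on K also limits how finely BAPS divides them at the start. Its greedy search may never recover small groups missed then, so replicates can agree on the same inferior solution.

Cluster all 2,500 trees with provenances as groups, ten times at a bound of 30. If the best log marginal likelihood beats that of your six clusters, the search was at fault. You can also score a partition restoring the old splits on the same trees. Rerun individual clustering with bounds such as 100, 300, 500 and 800, several times each, until the score matches or beats those benchmarks and stops improving. If your version allows it, also start from the provenance solution.

If six still wins, the new sampling has probably filled geographic gaps. Patchy samples from a gradient look like discrete groups until the intermediates arrive. Colour a PCA by old and new trees and see whether the new ones bridge the merged provenances. Alternatively, the original small clusters may have been clones or families, which is common in poplar. Check kinship, keep one tree per clone or close family, and rerun the original 500.

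If the expansion mostly enlarged a few provenances, try balanced subsamples too, and analyse each merged cluster separately. Splits that return consistently, with pairwise FST clearly above zero, are worth reporting as substructure. Otherwise, report six broad groups and test for isolation by distance within them.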